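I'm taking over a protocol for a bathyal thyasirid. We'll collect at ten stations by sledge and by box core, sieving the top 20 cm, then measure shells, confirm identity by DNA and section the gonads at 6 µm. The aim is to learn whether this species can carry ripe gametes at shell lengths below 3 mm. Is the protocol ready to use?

Both gears could overlook the same animals, and a gap common to every sample never shows up as disagreement among them. With thyasirids, large individuals can be missed throughout a survey, possibly because they live deeper or are thinly or unevenly spread. Small, ripe specimens then get mistaken for full-grown ones.

We may well miss some large animals. But to mislead me, they would have to bear on my claim, and mine concerns only shells under 3 mm. A correctly identified 2.5 mm animal with ripe eggs answers the question, however big its neighbours grow. If someone handed me every large individual in the basin, none would qualify for the analysis.

The protocol can go ahead with the gear it has. I'll section the animals below 3 mm and report the lengths of any that are ripe, along with the number examined.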